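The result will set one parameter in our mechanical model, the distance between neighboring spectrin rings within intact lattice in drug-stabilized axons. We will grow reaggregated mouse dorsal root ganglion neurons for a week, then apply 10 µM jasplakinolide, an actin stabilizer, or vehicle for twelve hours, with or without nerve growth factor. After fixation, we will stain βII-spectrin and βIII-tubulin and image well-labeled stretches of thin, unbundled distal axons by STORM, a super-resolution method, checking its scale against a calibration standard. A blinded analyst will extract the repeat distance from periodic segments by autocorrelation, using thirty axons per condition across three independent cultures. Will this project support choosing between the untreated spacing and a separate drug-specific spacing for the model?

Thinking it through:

Neighboring rings are held about 190 nm apart by spectrin tetramers spanning the gap between them. Jasplakinolide stabilizes actin filaments, so it could change how much lattice survives, but it has no obvious way to change tetramer length. We should therefore expect similar spacings, and ask whether anything between the culture and the final number could hide or invent a difference.

At the culture stage, withdrawing nerve growth factor can dismantle the lattice and fragment axons, leaving a selected set to image. Choosing well-labeled, periodic stretches narrows that set further. This would bias an estimate of lattice abundance, but our parameter is the distance within intact lattice, so those stretches are the right population. Matched vehicle groups also separate the drug's effect from that of the growth factor.

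At staining, jasplakinolide competes with phalloidin for actin, which could make treated rings seem to vanish. We are labeling βII-spectrin with an antibody, however, so that competition never enters the measurement. Antibody size blurs each band without changing the repeat. Fixation might shrink the axons slightly, but all groups are processed alike, and the calibration standard checks the microscope's scale.

During analysis, overlapping axons could superimpose lattices, which choosing thin, unbundled ones avoids. Missing labels mainly lower the autocorrelation peak, whereas we are reading its position. As for precision, if axons varied by around 10 nm, thirty per condition would give a standard error near 2 nm, or under 3 nm for a difference. Variation between cultures would widen that somewhat, but three independent cultures will show whether a shift recurs, and a shift of a few nanometers is only a percent or two of the parameter.

Yes, we can be fairly confident that this project will support the choice, and it should go ahead as planned. The likeliest outcome is that the untreated spacing serves for drug-stabilized axons too, while a consistent, appreciable shift would be measurable and would justify a separate value.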